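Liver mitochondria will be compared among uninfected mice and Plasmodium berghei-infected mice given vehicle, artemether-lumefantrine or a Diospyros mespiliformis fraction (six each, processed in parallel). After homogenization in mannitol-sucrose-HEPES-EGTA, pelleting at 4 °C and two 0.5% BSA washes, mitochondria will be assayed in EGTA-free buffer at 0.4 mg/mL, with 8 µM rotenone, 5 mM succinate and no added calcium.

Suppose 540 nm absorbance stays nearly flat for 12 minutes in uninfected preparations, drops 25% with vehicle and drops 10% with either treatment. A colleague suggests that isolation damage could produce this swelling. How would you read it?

I take the absorbance fall as swelling, and ask whether isolation could produce this particular pattern. The uninfected mitochondria underwent the same homogenization and spins, yet stay flat, so general handling damage is too small to explain a 25% drop. Would that damage cancel between groups, though? Infected liver may yield more fragile mitochondria, but that would itself be a consequence of infection. Cold EGTA and BSA washes also limit calcium uptake and fatty acid injury during preparation. Swelling without added calcium is plausible because trace calcium in EGTA-free buffer can trigger sensitized, succinate-energized mitochondria.

Could the treated preparations instead be too damaged to swell? They would need to have lost much of their responsiveness selectively, with two different treatments, despite parallel processing. That seems unlikely, and comparable starting absorbances and a final calcium challenge would expose it.

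I also wonder about hemozoin, which can pellet with mitochondria and add steady absorbance. It should be most abundant in the vehicle group, where it would shrink the percentage fall, so it would tend to understate this difference.

I would read the result as infection making liver mitochondria more prone to swelling, with both treatments partly preventing that change. Isolation damage alone is a poor explanation. Permeability transition is the likeliest mechanism, and inhibition by cyclosporin A would support naming it. The assay does not show that pores were open in the living liver, or that either treatment acts directly on mitochondria, since lowering parasite burden could provide the protection.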